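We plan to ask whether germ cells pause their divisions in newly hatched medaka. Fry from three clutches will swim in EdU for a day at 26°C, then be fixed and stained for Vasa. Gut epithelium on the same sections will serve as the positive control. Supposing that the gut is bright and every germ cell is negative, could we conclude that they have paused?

The conclusion would rest on a missing signal in one cell type, vouched for by another. Whenever detection asks cells to do something extra, those that cannot will be scored as inactive, however well the reagents work elsewhere. In fruit flies, a recombination reporter placed inside a gene can light up some neurons and leave others dark, possibly because they silence it along with that gene.

Our extra demand is that germ cells acquire EdU from the water and build it into DNA. The gut shows only that gut cells can, so we might announce a pause that never occurs. In zebrafish at 8–13 days, multiplying germ cells can remain unlabeled even beside labeled gonadal soma. Poor incorporation is suspected, and findings vary between laboratories. For medaka this is only a suspicion.

To settle it, apply the same bath at a stage when wild-type germ cell counts are rising. At both stages, also stain for Vasa and phospho-histone H3, an endogenous mark, amplifying with tyramide and accepting signal throughout the nucleus. A real pause should show level counts and little histone signal. Blank EdU in the expanding population would disqualify the bath.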